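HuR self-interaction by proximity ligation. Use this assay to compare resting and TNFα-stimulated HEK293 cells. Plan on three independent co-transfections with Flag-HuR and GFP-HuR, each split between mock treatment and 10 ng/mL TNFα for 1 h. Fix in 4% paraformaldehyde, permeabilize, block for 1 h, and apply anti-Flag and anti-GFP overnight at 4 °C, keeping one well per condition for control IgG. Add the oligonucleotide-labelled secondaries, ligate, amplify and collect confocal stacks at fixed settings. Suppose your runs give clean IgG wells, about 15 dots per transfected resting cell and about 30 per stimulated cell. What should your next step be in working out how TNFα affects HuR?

Let's ask what separates the 15-dot cells from the 30-dot cells. Each pair comes from one transfection and shares its tags, antibodies and imaging settings. The clean IgG wells argue against nonspecific staining, although dots only tell us that two tags lie within a few tens of nanometres.

Could GFP itself stick to Flag-HuR or crowd beside it? That could contribute to the baseline, but the tag is present in both conditions. A constant background would actually make us underestimate the specific fold increase. To explain the extra 15 dots, tag stickiness would have to rise sharply with TNFα, and we have little reason to expect that.

Expression might not cancel so neatly, because TNFα can stimulate the CMV promoters often used in such plasmids. If chance encounters scale with the product of the two concentrations, each protein would have to rise by about 40% to double the count. One hour is short for adding that much to a fairly stable pool built up over a day or more, and we can check GFP intensity in the existing stacks.

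HuR may also move into the cytoplasm. That would generally dilute it, although recruitment onto shared RNAs or into granules could bring molecules together. Such clustering would be a real response, and it is something we want to distinguish from direct dimerization.

We can therefore take the doubling as evidence that TNFα increases close association between HuR molecules, and move on to how it happens. We should score nuclear and cytoplasmic dots in our stacks, then repeat the comparison with an oligomerization-defective HuR, such as the RRM3 mutant W261E, and an RNA-binding mutant at matched expression. Co-immunoprecipitation with and without RNase would independently test whether the induced association is held together by protein contact or by RNA.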